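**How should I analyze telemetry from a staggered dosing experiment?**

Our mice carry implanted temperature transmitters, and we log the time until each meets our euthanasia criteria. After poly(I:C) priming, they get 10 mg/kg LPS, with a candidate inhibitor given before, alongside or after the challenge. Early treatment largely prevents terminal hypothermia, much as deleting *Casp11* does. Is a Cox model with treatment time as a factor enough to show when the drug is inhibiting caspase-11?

First establish an LPS dose at which primed *Tlr4*−/− mice also reliably meet your euthanasia criteria. At your present dose, lethal shock may need TLR4 as well as caspase-11, despite the poly(I:C). Your treatment window could thus be the window for blocking TLR4, and neither transmitters nor a Cox model would reveal that.

Implant wild-type, *Tlr4*−/− and *Casp11*−/− mice and try doses bracketing 25 mg/kg in PBS. The threshold is poorly established across colonies and lots. Keep the lowest one that overcomes TLR4 deficiency, as long as caspase-11 deficiency still helps. Losing most caspase-11 knockouts is expected and is no reason to go lower. If nothing meets both requirements, this endpoint cannot isolate the enzyme.

Then repeat your schedules, each with vehicle controls, in wild-type and TLR4-deficient animals. Leave the receivers running beyond 48 hours, since the latter decline more slowly, and use pilot event times to power for partial protection. Now fit your model, looking for benefit that persists without TLR4. You will still need binding or enzyme data to distinguish caspase-11 from gasdermin D.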